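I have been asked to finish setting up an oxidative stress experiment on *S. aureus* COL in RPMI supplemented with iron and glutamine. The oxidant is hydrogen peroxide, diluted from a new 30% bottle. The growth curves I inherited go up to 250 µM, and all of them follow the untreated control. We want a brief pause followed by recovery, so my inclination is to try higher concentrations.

Overlapping curves arise when cells cope with a dose without slowing. With hypothiocyanous acid, I would consider switching to LB, because COL is unexpectedly less sensitive in RPMI and the dilute, enzymatically made stocks may never reach an effective dose there. But I am using peroxide. That ranking of media cannot be assumed to apply, and my bottle is nearly 10 M, so higher doses are easy to reach. I will keep RPMI, extend the series with matched volumes, and choose a dose that pauses growth without lowering viable counts.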